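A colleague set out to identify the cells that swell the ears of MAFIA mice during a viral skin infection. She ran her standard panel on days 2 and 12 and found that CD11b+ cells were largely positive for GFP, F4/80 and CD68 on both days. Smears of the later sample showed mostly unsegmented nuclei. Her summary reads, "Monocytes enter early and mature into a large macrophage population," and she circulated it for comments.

The summary assumes that both harvests contain the same lineage, which this panel cannot show. Early monocytes can be overtaken by Ly6C+Ly6G+ cells with the same reporter signal, macrophage markers and nuclear appearance. Such cells lack CX3CR1 reporter expression, so they are unlikely to be matured monocytes. Replacement and maturation would look alike in her data.

The essential revision is to repeat the experiment with Ly6C and the Ly6G-specific antibody 1A8, adding days 5 and 8. After removing doublets and CD19+, CD90+ and NK1.1+ events, she should divide CD11b+ cells by Ly6G and Ly6C. She can then judge her original markers within each subset using fluorescence-minus-one controls. At most, monocytes/macrophages make up the Ly6G− share. A separate CX3CR1-GFP cohort would strengthen the assignment.

How widely this switch occurs across infections is uncertain, and her interpretation remains plausible if Ly6G+ cells stay scarce. For now, she should report an expanding CD11b+ myeloid infiltrate, list its markers and remove the claim about maturation.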